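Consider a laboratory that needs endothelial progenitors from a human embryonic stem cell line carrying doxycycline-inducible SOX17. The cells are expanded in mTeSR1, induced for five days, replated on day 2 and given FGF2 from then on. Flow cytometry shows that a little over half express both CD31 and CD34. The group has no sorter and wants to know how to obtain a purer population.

Change the medium in which the stem cells grow before induction. Move them into albumin-free E8 for several passages, with three as a reasonable starting point, and then induce exactly as before. Maintenance medium affects how completely cells convert, so this can lift purity from around 60% to around 90%. Adding more FGF2 is unlikely to help, because its benefit levels off near 25 ng/mL. The evidence rests on one line and the cause is unknown, so induce an mTeSR1 culture alongside and compare CD31/CD34 co-staining on the same day.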